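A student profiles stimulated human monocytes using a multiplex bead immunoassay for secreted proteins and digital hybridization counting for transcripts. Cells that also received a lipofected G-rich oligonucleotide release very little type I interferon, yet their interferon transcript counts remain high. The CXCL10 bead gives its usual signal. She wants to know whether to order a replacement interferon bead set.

**Does the CXCL10 signal show that protein synthesis is intact?**
No. CXCL10 can escape a global translational shutdown that silences interferon, whichever instrument measures it.

**What should precede replacing the beads?**
She should check viability and compare polysome profiles with those of stimulated cells given a control oligonucleotide. Lost polysomes indicate shutdown.

**How would she recognize escape?**
She should measure both transcripts across gradient fractions, normalizing to spiked foreign RNA. IFNB1 shifting lighter while CXCL10 shifts heavier indicates escape. Direct evidence comes from THP-1 cells, so her monocytes need this check.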